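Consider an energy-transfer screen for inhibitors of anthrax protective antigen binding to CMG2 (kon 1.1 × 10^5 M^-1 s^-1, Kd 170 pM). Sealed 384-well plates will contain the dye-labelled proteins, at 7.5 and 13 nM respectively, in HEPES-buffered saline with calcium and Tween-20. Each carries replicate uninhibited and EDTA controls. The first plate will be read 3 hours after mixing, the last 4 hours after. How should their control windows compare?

My first question is whether proteins this dilute have finished binding by 3 hours, because otherwise the later plates would show a larger window simply from having waited longer. Multiplying kon by Kd gives me an off-rate of about 1.9 × 10^-5 s^-1, or a complex half-life of roughly 10 hours. That looks slow, but the approach to equilibrium here is governed mainly by association, since both concentrations are far above Kd.

CMG2 is in excess by 5.5 nM, so even the last stretch of binding proceeds at about 1.1 × 10^5 × 5.5 × 10^-9, or 6 × 10^-4 s^-1. That is a half-time of roughly 19 minutes, and the early phase is faster. Three hours gives me more than nine half-times, leaving well under 1% of the signal still to develop. At equilibrium, about 97% of the protective antigen is bound. For the extra hour to add even 5%, association would have to be roughly three times slower than stated, and I see nothing in this calcium-containing buffer to suggest that.

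I also wonder whether the baseline could drift. EDTA removes the metal ion that CMG2 needs for tight binding, so when it is included at mixing, those wells should stay low throughout. The slow dissociation would matter if EDTA were added to preformed complex, but nothing here calls for that order. Sealing limits evaporation and Tween-20 limits adsorption, so neither loss should move the controls much in one further hour.

I therefore expect the first and last plates to have essentially the same control window, with high energy transfer in the uninhibited wells and low transfer in the EDTA wells. Any difference from continued binding should be below 1%, smaller than ordinary pipetting and reader noise. Reading between 3 and 4 hours is fine as planned.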